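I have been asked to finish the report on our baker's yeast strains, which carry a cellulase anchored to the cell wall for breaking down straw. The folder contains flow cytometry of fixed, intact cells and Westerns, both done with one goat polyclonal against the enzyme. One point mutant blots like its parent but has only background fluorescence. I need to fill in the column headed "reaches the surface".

I can't enter "no" yet. Blotting unfolds the enzyme, whereas cytometry needs epitopes accessible on the folded, fixed protein. A substitution might hide those while leaving display and activity intact. The evidence is slim and bacterial, but the reasoning could apply to yeast. I'll add a small tag far from the mutation in both constructs, confirm unchanged expression, and co-stain intact cells alongside untagged and non-displaying controls. Tag staining without serum staining would mean the enzyme is outside. Meanwhile, my entry is "not detected by this antibody".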